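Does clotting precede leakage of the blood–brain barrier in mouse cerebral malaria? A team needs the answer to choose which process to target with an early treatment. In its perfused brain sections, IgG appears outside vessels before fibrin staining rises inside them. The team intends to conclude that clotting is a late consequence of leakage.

1. Is that order established?

No. The first coagula are mobile and short-lived, so flushing probably removes them while leaked IgG remains. Clotting could appear days late, reversing the apparent sequence.

2. What should guide the treatment choice?

Date clotting in living, heparin-free mice using fluorescent fibrinogen time-lapse imaging, alongside uninfected controls. Begin before leakage appears, count moving aggregates too, and compare timings in the same cortical region.

3. How can the team check this?

Washout remains unconfirmed, so perfuse and section the imaged brains. Coagula that disappear indicate a missed stage.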